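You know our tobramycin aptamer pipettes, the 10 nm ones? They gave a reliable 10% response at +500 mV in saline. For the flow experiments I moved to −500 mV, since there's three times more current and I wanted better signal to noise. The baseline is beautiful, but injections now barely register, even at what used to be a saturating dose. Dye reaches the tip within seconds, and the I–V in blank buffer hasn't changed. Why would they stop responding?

The polarity switch is the likeliest cause. An aptamer layer that contracts on binding concentrates its charge, raising the large current and lowering the small one. It probably also slows ions, lowering both. Expansion does the reverse. Either way, the effects add on your low-current branch at +500 mV and tend to cancel at −500 mV. Reversing the field also changes how cationic tobramycin is carried through the tip.

Go back to +500 mV in the flow cell and inject your saturating dose on the same pipette. If the response returns, stay there and reduce noise by filtering at a few hertz.

If it doesn't, stop the flow and compare full sweeps in blank and after ten minutes in tobramycin. A response at positive bias then means your injections are too brief, so lengthen them or slow the flow. If there's still nothing, try fresh tobramycin, then a fresh tip.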